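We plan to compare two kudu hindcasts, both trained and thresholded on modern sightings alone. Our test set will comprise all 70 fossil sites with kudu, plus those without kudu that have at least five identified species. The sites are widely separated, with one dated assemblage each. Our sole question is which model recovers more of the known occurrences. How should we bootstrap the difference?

Circularity is the usual worry, but no fossils enter your training data. Your species minimum is more interesting, since discarding records skews a score whenever those lost would have contributed differently from those kept. Species-poor fossil sites can lie disproportionately in predicted-unsuitable areas, so removing them can depress specificity and AUC, and raise sensitivity by eliminating missed presences.

Your absences may well be skewed in just that way. However, you keep every kudu site, and your question concerns sensitivity, which is true positives divided by all presences. No absence enters that fraction, and the thresholds are set elsewhere, so the filter cannot change your answer.

Go ahead with an ordinary paired bootstrap. Draw 70 presence sites with replacement, score both models on the same draw, and record the difference in sensitivity. Repeat a few thousand times, and report the observed difference with its 95% interval.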